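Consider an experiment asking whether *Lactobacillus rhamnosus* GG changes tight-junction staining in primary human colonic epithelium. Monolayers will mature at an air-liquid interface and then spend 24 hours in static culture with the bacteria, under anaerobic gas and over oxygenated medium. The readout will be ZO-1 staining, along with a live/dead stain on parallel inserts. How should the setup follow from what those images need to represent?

The usual approach is to use Matrigel-coated 0.4 µm polyester (PET) and proceed once the sheet looks healthy in air, but that inspection precedes the conditions that break it. Anaerobic gas produces damaged patches, and a day with this probiotic leaves many cells dead and few attached.

An image records only what remains, so:

live coverage = fraction of membrane still covered × fraction of that area alive.

Junction staining represents the epithelium only if both terms stay high. Scoring death among attached cells addresses just the second, so assess the whole membrane. And since no analysis can recover detached cells, the support itself must keep them there.

An anchored, dried collagen I film on 8 µm PET does so. It may soften the surface and spread nutrients between pores, or it may simply hold cells better. Larger pores alone won't do, because without the film the cells never become confluent. This gives the procedure:

1. Expose 8 µm PET (100,000 pores/cm²) to plasma for 5 minutes and to 5% aqueous 3-aminopropyltriethoxysilane for one hour. Wash, give it 30 minutes in 1% glutaraldehyde, and air-dry.
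2. Using a 12 mm mold, set 200 µL of neutralized 1 mg/mL collagen I on top at 37 °C for 30 minutes. Unmold, dry at 40 °C for 5 hours or more, and rinse with water.
3. Attach it to an oxygen-impermeable insert, disinfect, rinse, and apply 1% Matrigel.
4. Culture submerged for six days, then at the aerobic interface for four. From the start of interface culture onward, feed Advanced DMEM/F12-based medium with 33 ng/mL vasoactive intestinal peptide and Wnt/R-spondin/noggin conditioned medium supplying 20 ng/mL Wnt-3a.
5. Add 1,000 colony-forming units in 100 µL and plug inside an anaerobic chamber. Incubate normally, keeping the basal side oxygenated.

Stain after 24 hours, and compare against bacteria-free sheets grown on the same film.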